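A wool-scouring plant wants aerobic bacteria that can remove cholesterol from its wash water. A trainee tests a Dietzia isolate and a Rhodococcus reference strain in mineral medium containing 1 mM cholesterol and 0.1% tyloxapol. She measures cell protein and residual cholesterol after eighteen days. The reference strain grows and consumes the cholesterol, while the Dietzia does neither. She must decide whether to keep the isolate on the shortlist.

Question 1. Does the reference strain's success justify dropping the isolate?

It does not. It shows only that tyloxapol suits that strain on cholesterol. Delivery needs belong to each strain–steroid pair, and carriers are not interchangeable. Solubility figures or growth on a different steroid would not settle the matter either.

Question 2. What should she set up next?

She should compare the isolate on cholesterol without carrier, with 0.5–1.5% methyl-β-cyclodextrin and with tyloxapol, at levels it tolerates on a known substrate. Each treatment needs a cholesterol-free culture, whose protein she subtracts, and a sterile cholesterol flask. Whole-culture extracts reveal metabolites and give removal as 1 − (cholesterol in culture ÷ cholesterol in sterile flask). If all treatments fail, she should repeat them with an additional growth substrate.

Question 3. What would keep the isolate on the shortlist?

Reproducible removal in any one treatment would do so, although accumulating metabolites should be recorded as transformation. Too few strains have been examined to predict her chances, so her own flasks must decide.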